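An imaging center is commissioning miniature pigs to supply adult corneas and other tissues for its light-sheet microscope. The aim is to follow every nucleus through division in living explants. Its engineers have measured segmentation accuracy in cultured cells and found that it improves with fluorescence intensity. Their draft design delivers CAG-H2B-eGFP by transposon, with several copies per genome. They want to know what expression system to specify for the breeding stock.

Ordinarily one maximizes signal, but that ignores the animal's protein burden. Strong CAG-H2B-eGFP expression in pigs can precede disabling axonal degeneration at three to five months, despite normal cells and newborns.

Collected signal is roughly proportional to fusion abundance × illumination × exposure × detection efficiency. Only abundance burdens the living pig, and it is the probable, though unproven, culprit. It follows that abundance should be merely sufficient, with optics supplying the rest.

One endogenous beta-actin allele gives about half the brightness of a strong CAG line, enough even for conventional microscopy. Therefore, target the ACTB 3′ untranslated region with Cas9, retaining the coding sequence, stop codon and polyadenylation signal. Separate translation requires an encephalomyocarditis virus internal ribosome entry site before porcine H2B-eGFP. Flank these with approximately 1 kb arms in a circular donor lacking a promoter, added polyadenylation signal, drug marker and intact guide site.

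Clone sorted, junction-verified heterozygous fibroblast colonies with uniform signal. Because no safe abundance is established, follow gait in two generations well beyond five months before expanding.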